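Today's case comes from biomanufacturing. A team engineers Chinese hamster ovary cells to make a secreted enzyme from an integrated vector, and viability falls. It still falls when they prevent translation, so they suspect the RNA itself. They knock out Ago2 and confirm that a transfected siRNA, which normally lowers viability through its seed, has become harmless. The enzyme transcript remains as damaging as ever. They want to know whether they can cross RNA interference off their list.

Data like these arise when small RNAs enter Argonaute proteins and repress messages matching their seed, nucleotides 2–7. They can also arise from unrelated RNA stress. Why can't this knockout distinguish the two? Mammals have four Argonautes, and seed repression does not need Ago2's slicing activity. A knockout can ignore a transfected siRNA and still respond to an expressed hairpin. Perhaps continuous production favors loading into the other Argonautes, but that is unproven. Laboratories report mixed results, so you must check in your own cells.

Here is the experiment that matters. Put two or more known seed-acting shRNAs and a scrambled control into comparable integrating vectors. Match the transcript's selection and timing, verify expression, and divide each construct's viability by that of its negative control in the same genotype.

Look at the hairpins before the transcript. Does the knockout rescue them while the transcript stays harmful? Then you have an argument against RNAi. If they still work, or you skipped them, say only that Ago2 is dispensable here. RNAi is neither excluded nor established.

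When the hairpins persist, remove Ago1 and Ago3 as well, rerun the controls, and measure Ago4, since even a triple knockout may retain RNAi. Try a second cell line too. Deleting Drosha or Dicer offers no shortcut, because fragments can load without them, probably with less competition from miRNAs.

Finally, see what is loaded. Pull down all four Argonautes with T6B, a TNRC6-derived peptide, and sequence their small RNAs beside an empty-vector sample. Calculate the fraction of all reads that are 18–25 nucleotides long and come from the transcript. List their seeds and test the abundant species as siRNAs. Where seed-toxicity scores exist, compare the endogenous RNAs that rise and fall, remembering that this gives only a correlation.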